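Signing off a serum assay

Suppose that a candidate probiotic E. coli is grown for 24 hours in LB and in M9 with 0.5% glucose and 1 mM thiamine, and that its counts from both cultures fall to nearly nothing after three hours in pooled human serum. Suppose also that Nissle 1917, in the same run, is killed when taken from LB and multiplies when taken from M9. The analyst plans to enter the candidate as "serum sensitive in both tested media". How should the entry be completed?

A finding of sensitivity is suspect when it rests on LB cultures alone. Human serum kills Nissle grown that way, although the same strain multiplies in serum after M9 glucose and resists it when recovered, uncultured, from the feces of mono-colonized mice. Here the candidate is killed after both media while Nissle reverses, so the proposed entry is correct. Complete it as usual.

1. Record both media and the growth conditions of 24 hours at 37 °C with shaking. The verdict applies to cells prepared in these ways, so readers need to see them.

2. Record the challenge: cells washed in PBS, adjusted to 2 × 10⁷ cells/mL, and mixed at 25 µL with 75 µL of serum for three hours of static incubation at 37 °C. Note the serum lot, so that the run can be compared with others.

3. Divide each three-hour count by its own starting count, and list the two media separately. Survival after either one would flag a strain, and an average would blur that distinction.

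4. Where a plate has no colonies, give the detection limit. An empty plate shows only that survivors were too few to count in the volume plated.

5. Enter the Nissle counts beside the candidate's. Killing of the LB culture shows that the serum was active, and growth of the M9 culture shows that the run could reveal resistance that depends on the medium. There is no reason to troubleshoot or repeat it.

6. Keep the words "in both tested media". They describe exactly what was measured, without extending the claim to behavior in the human gut or to the risk of bloodstream infection.

7. Sign the entry as "serum sensitive in both tested media", and pass the candidate to the next stage of safety assessment.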